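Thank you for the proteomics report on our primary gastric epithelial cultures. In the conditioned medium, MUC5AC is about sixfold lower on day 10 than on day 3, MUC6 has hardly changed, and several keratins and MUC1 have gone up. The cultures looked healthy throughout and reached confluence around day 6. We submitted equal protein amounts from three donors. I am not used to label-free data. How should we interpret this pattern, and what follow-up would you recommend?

The most likely reading is that your cultures are losing surface (pit) mucous cell activity, which MUC5AC marks, while shedding more cellular material after confluence. Keratins are intracellular and MUC1 is shed from the membrane, so both can rise with ordinary turnover in healthy-looking cultures. Steady MUC6 suggests that gland-type mucous cells persist.

However, equal protein loading means that each value reflects a share of the total. If other proteins increase, MUC5AC falls even when its secretion is unchanged. Dilution alone should lower MUC6 too, so the changed ratio suggests something more specific. The main alternatives are that MUC5AC increasingly stays in an adherent gel, or that day 3 medium contained stored mucin from the original tissue.

I would follow up in this order:

1. Check each donor separately in the existing data. With three donors, a consistent direction supported by several unique peptides is more persuasive than a p value. Treat sixfold as approximate, especially if missing values were imputed.
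2. Look at which keratins rose. KRT8, 18 and 19 point to your epithelium, whereas KRT1, 2, 9 and 10 usually come from skin or dust. A parallel rise in LDH and actin supports cell leakage.
3. Repeat on days 3, 6 and 10, washing first and collecting for 24 hours in a fixed volume. Measure MUC5AC by ELISA or dot blot in medium, surface wash and lysate, normalized to cell number or DNA. Keep any pellet from clearing the medium, since mucus can sediment.
4. In matched wells, run qPCR for MUC5AC, TFF1, GKN1, MUC6 and TFF2, and stain for both mucins. Falling pit markers and fewer positive cells would confirm a phenotype shift. Stable transcripts with more MUC5AC in the wash or lysate would indicate retention.

If pit cells are declining and your medium contains Wnt, try withdrawing it for three to five days after confluence, which favors pit differentiation.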